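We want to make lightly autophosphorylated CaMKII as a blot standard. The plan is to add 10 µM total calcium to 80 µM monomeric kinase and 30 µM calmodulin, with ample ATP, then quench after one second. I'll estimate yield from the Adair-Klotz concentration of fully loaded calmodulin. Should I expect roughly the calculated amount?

Best answer: You are using an equilibrium formula for a multisite protein that gets little ligand and little time. Such proteins can spend the whole reaction mostly part-filled.

Your calmodulin offers twelve sites per calcium ion, and its two lobes load at different speeds, so they are probably rarely full together. Expect a much fainter standard than you calculate.

Specifically, equilibrium loading gives around 100 times the autophosphorylation of a model that follows each lobe through time. Allowing only full calmodulin to bind lowers the estimate severalfold, which comes nowhere near compensating. That gap is between models, so your actual yield still needs measuring.

For planning, simulate four states kinetically: empty, N-lobe loaded, C-lobe loaded and full. Let all four bind kinase, and conserve calcium. This runs roughly 10–60% above the complete nine-state treatment, which is close enough to size a pilot batch.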